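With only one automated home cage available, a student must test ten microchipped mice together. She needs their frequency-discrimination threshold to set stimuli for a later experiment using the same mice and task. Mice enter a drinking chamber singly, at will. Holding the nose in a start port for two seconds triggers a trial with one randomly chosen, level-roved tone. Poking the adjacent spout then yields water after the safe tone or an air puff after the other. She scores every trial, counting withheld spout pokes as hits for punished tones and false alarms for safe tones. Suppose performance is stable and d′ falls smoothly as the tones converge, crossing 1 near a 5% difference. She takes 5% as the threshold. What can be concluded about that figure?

The scoring rule deserves the first look, because a withheld poke can mean either that the mouse recognized the punished tone or that it never wanted to drink. If merely entering the chamber triggered a tone, exploratory visits would add withheld responses to both trial types, compressing d′ and inflating the threshold. Here, though, the mouse must hold its nose in a port for two seconds, much longer than a passing sniff, with the spout right beside it. Trials are therefore deliberately requested, and scoring all of them is reasonable. Occasional lapses may remain, but they will also be part of the later experiment.

Group housing could matter if mice interfered with or copied one another. They enter singly, however, and each tone is chosen at random, so overhearing another animal's trial reveals nothing about the next answer. Competition is unlikely to limit testing either. Even at a generous half hour of chamber use per mouse per day, ten mice would occupy it for only five hours.

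The animals might also solve the task without using frequency. Level roving makes loudness an unreliable cue, and the start port places the head in much the same position at each tone onset. Wariness of the air puff could encourage withholding, but that raises hits and false alarms together, which d′ is designed to accommodate. Stable performance argues against unfinished learning, and the smooth decline means the crossing does not rest on one erratic point.

Finally, individual mice may lie on either side of a group figure, and a different procedure might reveal finer sensory resolution. These would matter for a claim about each animal's auditory limit. Her purpose is to choose stimuli for the same mice in the same task, so the motivation and task demands built into the estimate are the ones that will apply again.

The 5% figure is a sound working threshold, at d′ = 1, for these mice in this task, and she should use it as planned.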